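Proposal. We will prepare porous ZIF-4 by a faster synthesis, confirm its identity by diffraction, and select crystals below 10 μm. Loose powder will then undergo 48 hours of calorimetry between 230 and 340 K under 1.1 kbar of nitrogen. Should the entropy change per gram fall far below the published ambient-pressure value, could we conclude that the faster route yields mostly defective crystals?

Review. Every measurement of performance here takes place in one highly concentrated medium, which is never varied. Such a background can act on a specimen through sheer abundance, and its effect then passes for a property of the specimen. Plant microscopists meet this when salty washes, probably by weakening antibody binding, make a cell wall sugar appear scarce.

In your design, nitrogen can enter the framework and would make even an excellent batch look poor. Within hours it lastingly deactivates much of ZIF-4, with something like two fifths becoming a dense polymorph that ordinarily needs over 620 K. The ambient transition also climbs by tens of kelvin, probably because gas is retained. You could abandon a good synthesis on this evidence.

Please judge the route by ambient calorimetry and diffraction across the transition on fresh powder. Then characterise the recovered powder as a new material, repeating both measurements. Calculate its active fraction as f = 1 − w(dense) − w(untransformed), using fractions of total mass, and report the entropy change with and without division by f. Pair the pressure data only with the post-exposure reference.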